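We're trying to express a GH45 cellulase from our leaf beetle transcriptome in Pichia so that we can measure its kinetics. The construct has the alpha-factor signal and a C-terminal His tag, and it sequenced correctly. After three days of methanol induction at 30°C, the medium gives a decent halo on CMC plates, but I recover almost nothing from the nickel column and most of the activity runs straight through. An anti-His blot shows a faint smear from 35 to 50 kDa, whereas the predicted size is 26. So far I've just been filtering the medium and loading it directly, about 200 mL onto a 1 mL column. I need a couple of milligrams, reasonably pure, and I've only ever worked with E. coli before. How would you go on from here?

Exchange the buffer before loading, because Pichia medium is acidic and contains components that interfere with nickel binding. Concentrate tenfold on a 10 kDa polyethersulfone membrane (cellulases can attack cellulose ones), then diafilter into 50 mM phosphate, 300 mM NaCl, pH 8. Filter, bind slowly without imidazole, wash with 10 to 20 mM and elute with 250 mM.

The smear is probably glycosylation. Treat some concentrate with Endo H, then run a Coomassie gel and blot. A strong band near 26 kDa that barely blots suggests tag clipping, while faint signals on both suggest low expression, since halos need little enzyme. For either, induce at 20 to 25°C, pH 6, with 1% casamino acids, and screen more clones if yield stays low.

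If binding still fails, use hydrophobic interaction or ion exchange, then gel filtration, following CMC activity.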